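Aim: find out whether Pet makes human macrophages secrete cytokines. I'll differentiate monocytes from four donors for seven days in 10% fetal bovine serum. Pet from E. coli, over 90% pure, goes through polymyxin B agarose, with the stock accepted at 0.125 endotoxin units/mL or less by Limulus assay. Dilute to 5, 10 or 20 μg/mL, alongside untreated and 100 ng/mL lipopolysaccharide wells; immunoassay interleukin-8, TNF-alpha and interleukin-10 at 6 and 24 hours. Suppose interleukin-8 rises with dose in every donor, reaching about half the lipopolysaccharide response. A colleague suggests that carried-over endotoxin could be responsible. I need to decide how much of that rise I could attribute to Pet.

I'll start with how much endotoxin could reach the cells. At roughly 10 units per nanogram, 0.125 units/mL is about 12 pg/mL in the stock. Even a mere tenfold dilution leaves about 1 pg/mL, some 100,000 times below my positive control. That control is saturating, so I can't scale its response linearly, but half-maximal interleukin-8 release in serum would typically need roughly 0.1–1 ng/mL. I'm short by a hundredfold or more. Protein can mask endotoxin in the Limulus assay, but it would have to hide about 99% of it, after polymyxin depletion, while leaving it active on cells. That seems unlikely, and spike recovery would check for ordinary assay inhibition.

I also wonder about the remaining impurities, since bacterial lipoproteins or flagellin would escape the Limulus test and would rise with dose too. They can act at nanograms per millilitre, so 90% purity doesn't exclude them, although nothing here specifically points to them. A matched mock purification from E. coli lacking Pet would address this better than boiling, which can weaken contaminants as well as Pet.

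I would attribute essentially all of the rise above untreated wells to the Pet preparation, with Pet itself the likeliest cause and carried-over endotoxin contributing little or nothing. I wouldn't subtract anything for endotoxin or change the acceptance limit. An inactive mock preparation would firm up the final step from the preparation to the protein.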